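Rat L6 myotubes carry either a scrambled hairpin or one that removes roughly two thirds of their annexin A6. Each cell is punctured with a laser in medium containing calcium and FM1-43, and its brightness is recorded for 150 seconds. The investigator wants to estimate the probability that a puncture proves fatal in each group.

Dye enters while the wound is open. Prompt sealing therefore gives a low plateau, and outright failure gives a steep rise. Residual annexin probably varies between cells, producing intermediate curves that can make up half the recordings.

Split the N wounded cells into R repaired, F failed and U undetermined. If the clear calls are right, and a fraction q of undetermined cells die, then

fatal fraction = (F + qU)/N.

The usual estimate, F/N, assumes that q is zero. The movie ends too early to supply q, so fate must be observed directly.

Accordingly, photograph and number cells on gridded glass, wound them, and revisit each position after an hour. With M missing, compare M/N between groups, keeping every wounded cell in N. Because annexin depletion can block fusion, obtain these myotubes by adding the hairpin about eight hours into differentiation.

M/N approximates mortality only if dead cells detach and living ones stay. Laboratories report mixed results, so test both assumptions with a viability dye and unwounded neighbors.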